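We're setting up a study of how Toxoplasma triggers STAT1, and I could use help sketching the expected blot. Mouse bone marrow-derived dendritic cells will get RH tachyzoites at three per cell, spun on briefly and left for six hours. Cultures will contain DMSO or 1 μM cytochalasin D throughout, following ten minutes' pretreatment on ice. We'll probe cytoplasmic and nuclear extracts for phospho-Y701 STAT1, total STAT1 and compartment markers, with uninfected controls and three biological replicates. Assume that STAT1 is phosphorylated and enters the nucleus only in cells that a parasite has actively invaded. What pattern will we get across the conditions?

A tachyzoite spun onto a dendritic cell in DMSO attaches and, once warm, invades within minutes using its own actin and myosin. At three parasites per cell, a substantial share of cells should become infected. With cytochalasin D, parasites can still attach, but their actin-dependent entry is blocked, as is phagocytosis by the host cell.

One concern is whether parasites could enter before the drug acts, or after its reversible effect wears off. Cytochalasin D enters cells rapidly, the cold itself prevents invasion during pretreatment, and the drug remains present during warming and all six hours. There is no washout period in which attached parasites could recover. A few might escape inhibition at 1 μM, but that should yield at most a faint band.

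Arrested parasites can also discharge rhoptry proteins into cells without entering. This would matter if injection alone activated STAT1, but the stated assumption requires active invasion. That assumption likewise excludes activation of bystanders by secreted cytokines.

Finally, the signal could fade before harvest, as it does after a brief cytokine pulse. At six hours, however, the parasites are still inside their vacuoles, well before normal egress, and Toxoplasma tends to retain phosphorylated STAT1 in the nucleus even while blocking its transcriptional output. Loss of the signal is therefore unlikely.

The blot should show a clear phospho-Y701 STAT1 band in the nuclear extract of infected DMSO cultures, with a weaker or absent cytoplasmic band. Infected cytochalasin D cultures should resemble uninfected controls under either treatment, with little or no phospho-STAT1 in either fraction. Total STAT1 should be present in all cytoplasmic extracts and increased in the nucleus only after infection in DMSO, possibly without visible cytoplasmic depletion. The compartment markers should remain in their respective fractions at similar levels across conditions.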